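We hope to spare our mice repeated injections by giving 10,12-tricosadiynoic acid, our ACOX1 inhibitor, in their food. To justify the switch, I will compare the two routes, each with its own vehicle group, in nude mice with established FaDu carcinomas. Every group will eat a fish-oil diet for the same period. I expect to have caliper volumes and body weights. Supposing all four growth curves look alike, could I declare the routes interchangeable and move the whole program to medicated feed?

Count the non-necrotic cancer cells in all four groups before you change routes. In established FaDu tumors in fish-oil-fed nude mice, your inhibitor lowers that count in sections while producing no detectable change by calipers. A route that works and a route that delivers nothing could therefore give you matching growth curves.

1. Collect every tumor after the same treatment duration. Fix it in 4% paraformaldehyde, embed it in paraffin and cut 5 µm sections. Keep a tally of tears for each group, since these tumors are fragile on fish oil.
2. Dewax the sections, block endogenous peroxidase and expose the antigens by heating in 10 mM citrate at pH 6.0.
3. Identify the carcinoma cells with pan-keratin antibody, Dako M3515 at 1:50. Detect it with a peroxidase-linked secondary antibody and fluorescent tyramide, and counterstain nuclei with Hoechst 33342 at 1:1000.
4. Hide both route and treatment from the scorer. Scan each entire section at 20× and use QuPath to quantify keratin-positive cells outside necrotic areas.
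5. Compare each drug group with its own vehicle group. If an apparent effect coincides with more tearing, cut fresh sections. Confirm any effect in intact tissue at several depths.
6. Compare the two drug effects, with confidence intervals, against a margin of acceptable difference chosen beforehand. Show the caliper results alongside them.

Take particular care over blinding and tears, because damaged sections or a hopeful scorer could favor one route. Word your conclusion in terms of cells in sections, as their relationship to total cancer burden has yet to be pinned down.

If neither route separates from its vehicle, you have no evidence that they are equally effective. Move to medicated feed only if it reduces the count and matches injection within your margin. Otherwise, keep your present route.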